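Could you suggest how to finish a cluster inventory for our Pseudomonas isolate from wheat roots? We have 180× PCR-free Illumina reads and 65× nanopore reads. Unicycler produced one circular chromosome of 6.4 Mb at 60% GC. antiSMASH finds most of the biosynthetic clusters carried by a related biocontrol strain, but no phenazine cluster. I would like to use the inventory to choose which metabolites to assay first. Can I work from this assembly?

A hasty verdict would blame the assembler for the missing phenazine cluster and hold up your assays for a rebuild you have little reason to make.

That suspicion belongs mainly to genomes with extreme GC content. Unicycler builds its graph from short reads and uses long reads chiefly to resolve it. When base composition leaves stretches poorly represented in the Illumina library, whole clusters can drop out, even with deep PCR-free sequencing. Your isolate is 60% GC, where that large loss is not expected. Go ahead with the assembly you have.

1. Complete your routine checks of contamination, read depth and genome size against close relatives, so that you know you are describing a single isolate.
2. Annotate your strain and the biocontrol strain with the same antiSMASH version and settings, so that the calls are comparable.
3. Match their clusters by nucleotide alignment. Look for any cluster that has been split into two calls before you count.
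4. Search your chromosome with the relative's phenazine region using BLASTN. This will show whether the DNA is there but escaped annotation.
5. Tabulate the clusters. If the search finds nothing, enter phenazine as "not detected in the Unicycler hybrid assembly".
6. Start your assays with the predicted products of the intact clusters.

Labs report mixed results on hybrid completeness, and even a good assembly can lose part of an individual element. If you later want to publish the word "absent", check that a long-read-only assembly and the raw nanopore reads both support it. Choosing assays does not need to wait for that. Related pseudomonads often carry different clusters, and an ordinary strain difference is the sensible reading here.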